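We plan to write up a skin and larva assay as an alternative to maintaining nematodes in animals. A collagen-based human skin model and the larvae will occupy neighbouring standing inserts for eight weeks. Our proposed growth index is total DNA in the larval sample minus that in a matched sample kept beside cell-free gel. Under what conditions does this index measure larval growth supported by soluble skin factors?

Start with what enters the tube. Measured DNA equals larval DNA, L, plus DNA from any other cells collected, C. Subtracting the control gives:

Index = (L beside skin − L beside gel) + (C beside skin − C beside gel).

Only the first bracket represents larval growth. Separate inserts seem to make the second zero, but during weeks beside this kind of model, larvae can become embedded in cells and matrix. Subtraction cannot remove a contribution from skin cells, because cell-free gel supplies none. Such cells would also touch the larvae, so even real growth could not be assigned to soluble factors alone.

Both claims therefore require observed separation. Since outcomes differ across laboratories, everyone adopting the assay should check it. Total DNA does not reveal its source, so give the tissue's cells a stable, exclusive marker, handle both conditions identically for eight weeks, and image the larvae before extraction. Marked cells on them establish that separation failed.

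Write this imaging into the protocol as a requirement for interpreting the index as contact-independent larval growth.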